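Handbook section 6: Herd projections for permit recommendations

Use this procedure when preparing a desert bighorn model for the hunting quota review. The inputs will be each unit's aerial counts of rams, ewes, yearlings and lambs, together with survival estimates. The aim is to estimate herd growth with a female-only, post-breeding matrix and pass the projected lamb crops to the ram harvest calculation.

1. **Audit the yearlings.** For each sex, compare the count with half the prior year's lambs times reasonable survival, allowing for area flown. Surveys of this sheep frequently list few or none among 50 or more ewes. Misclassification of both sexes as ewes is the leading explanation. If counts meet expectations, use lambs per ewe for breeding females and skip steps 2 to 5.

2. **Combine the classes.** Set R = lambs / (ewes + all yearlings). The sum stays the same whichever of these labels an animal receives. Expect the mean ratio to drop by about a tenth of its value at most.

3. **Assign R to adult females and 2R to yearling females.** Multiply both by the female share of lambs, normally 0.5. Never omit this step, because a ratio diluted by yearlings and applied only to adults understates the lamb crop, and hence future rams. Yearling females carry the term on behalf of both sexes, despite rarely lambing.

4. **Reconcile the lambs before splitting by sex.** With 168 adult ewes, 16 yearlings per sex and 50 lambs, R is 0.25. Adults return 42 and the yearling term returns eight. The total is exact when the sexes are balanced and the yearling fraction is the same in model and survey.

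5. **Locate the young males.** Check photographs or marked animals, since doubling inflates recruitment, and potentially quotas, if many fall outside the denominator. In that case, try 1 + (yearling males / yearling females), counting only those inside it. How well this replacement performs is still unknown.

Is this procedure certain to improve the projections? No. It reproduces the lamb count by construction, and it has not been shown to predict growth better than the conventional ratio. For units with persistent yearling deficits, use it, and compare projected growth with subsequent abundance estimates before recommending more permits.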